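Dear colleague,

A DNA chemist would naturally assume that six exposed bases give an invading strand all the foothold it can use. Make that foothold from the synthetic relative PNA, though, and displacement is slower and keeps improving out to ten bases, probably because tougher pairs must break and warmth loosens the grip. A ceiling that seems a law of nature may belong only to the system where people first found it.

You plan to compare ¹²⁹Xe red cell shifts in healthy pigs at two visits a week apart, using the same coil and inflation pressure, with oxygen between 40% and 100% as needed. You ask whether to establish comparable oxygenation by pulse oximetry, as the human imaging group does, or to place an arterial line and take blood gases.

The oximeter is attractive because of another imported ceiling. Full saturation is your six-base foothold, the point beyond which nothing more is supposed to happen. If pigs go on responding, two visits could both read 100% and still differ through oxygen alone. You would blame the animal or the method's repeatability.

DNA chemistry can't tell us whether they do, but the little pig evidence we have says so. Their red cell shift goes down with oxygenation, whereas ours goes up, and it appears to lose about 2 ppm from 40% to 100% oxygen while the membrane peak stays put. Hemoglobin differences may be responsible.

Please place the line. Allow about 20 minutes at a setting, measure arterial oxygen pressure immediately before scanning, and match it between visits. For planning, expect roughly 1 ppm less shift per extra 100 mmHg between 180 and 390 mmHg. Then establish that slope in your own pigs, reporting the red cell–membrane separation alongside it.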